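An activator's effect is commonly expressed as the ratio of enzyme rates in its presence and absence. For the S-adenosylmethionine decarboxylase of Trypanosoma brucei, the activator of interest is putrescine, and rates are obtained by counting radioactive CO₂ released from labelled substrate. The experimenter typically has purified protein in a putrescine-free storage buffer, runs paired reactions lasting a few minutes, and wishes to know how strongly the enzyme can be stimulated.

Reactions are customarily started with cold enzyme, but this risks underestimating stimulation, because this protein seems to respond slowly even to millimolar putrescine. The assay may finish long before activation does. Instead, incubate enzyme with and without 4 mM putrescine for about two hours at 37°C, a treatment reported to preserve basal activity. Add warm substrate last, holding putrescine steady, and take the ratio of the blank-corrected rates. Two hours is not a proven minimum, so vary the wait to confirm a stimulated plateau and a stable control.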